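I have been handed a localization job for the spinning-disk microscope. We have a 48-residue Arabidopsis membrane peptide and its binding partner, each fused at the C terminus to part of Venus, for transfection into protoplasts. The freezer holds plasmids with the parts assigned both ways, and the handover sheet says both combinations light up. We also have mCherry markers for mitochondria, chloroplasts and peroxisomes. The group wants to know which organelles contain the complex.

These images arise when two fusions meet and their fragments fold into one fluorophore. I will therefore see only places that both tagged proteins can reach. Either fragment is larger than my peptide and could block one destination while leaving another open. Two bright combinations could give two different maps, and picking the smaller tag would not tell me which to trust.

1. Above all, I will run both combinations with every marker, side by side. That means six transfections, plus negative and single-fluorophore controls.

2. I will begin with little DNA and titrate it, since excess protein can reach extra compartments or aggregate. Bacterial densities used for leaves do not translate to protoplasts, so I must find my own range.

3. I will keep the combinations separate through three experiments, measuring Pearson and thresholded Manders coefficients in about ten regions and testing significance by Costes randomization. Movies will distinguish spots that travel with an organelle from spots that brush past. Venus extending beyond an internal marker in a line profile would suggest the outer membrane.

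4. I need N-terminal fusions too, because every existing plasmid crowds the same end. I will look for basic residues beside the transmembrane segment, and add endoplasmic reticulum and Golgi markers for unexplained signal.

5. I will image each protein alone with intact Venus. A site seen only with the partner could mean recruitment, though the rejoined fragments hardly ever separate and can trap complexes.

6. If the maps differ, I will report them all, then mutate the suspected signal with the tag on the opposite end. Losing the same organelle would support masking. I will also seek antibody localization of untagged peptide.

The evidence behind these precautions is narrow, and my constructs may all agree. I can only learn that by comparing them.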